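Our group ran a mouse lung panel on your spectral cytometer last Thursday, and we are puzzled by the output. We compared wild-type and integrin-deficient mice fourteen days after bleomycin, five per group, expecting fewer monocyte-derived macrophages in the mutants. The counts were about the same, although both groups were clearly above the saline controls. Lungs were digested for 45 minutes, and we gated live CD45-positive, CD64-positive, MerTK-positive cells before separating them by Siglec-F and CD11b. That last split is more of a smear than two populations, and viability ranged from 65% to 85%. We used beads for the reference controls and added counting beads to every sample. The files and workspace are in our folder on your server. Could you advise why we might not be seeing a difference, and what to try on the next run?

From your description, our best guess is that the Siglec-F split is obscuring the comparison. Recruited macrophages gain Siglec-F and lose CD11b as they mature, so a smear is expected at day 14. Autofluorescence and variable cell recovery could add noise. The result may also be real, since monocytes can use other integrins or catch up by then.

We suggest this order:

1. Reanalyze the existing files, setting the Siglec-F-high resident gate on saline controls. Compare Siglec-F-low and intermediate cells as counts per lung, and plot these against viability to see whether preparation drives the spread.
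2. Unmix again with autofluorescence extraction, using unstained bleomycin lung, which you should collect next time if you have none. Use cell references for markers that still look skewed. A smear that sharpens was partly technical.
3. On the next run, try a 30-minute digest, alternate genotypes during processing and aim for viability above 80%. Include CD11c, Ly6C and a Siglec-F fluorescence-minus-one control, and give intravenous anti-CD45 three minutes before harvest to exclude blood cells.
4. Add day 7 to catch delayed recruitment, with eight to ten mice per group, because five will only reveal a large effect.

If your integrin is CD11b or CD18, drop CD11b from the gating, since the mutation itself alters staining. Should counts still match, mixed marrow chimeras are the more sensitive test.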